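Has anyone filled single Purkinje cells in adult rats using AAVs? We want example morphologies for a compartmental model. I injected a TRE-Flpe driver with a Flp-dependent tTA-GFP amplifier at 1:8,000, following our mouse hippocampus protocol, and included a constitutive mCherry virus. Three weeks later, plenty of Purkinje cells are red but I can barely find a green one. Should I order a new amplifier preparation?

Red cells without green arise when virus gets in but the feedback loop never starts. mCherry needs only transduction, whereas GFP needs leaked Flpe to recombine an amplifier. That depends on copy number, promoter activity and TRE leakiness, which differ among cell types. In mice, Purkinje cells want about 1:30, tens to hundreds of times more driver than hippocampus, so test the ratio before replacing anything.

The mouse figure is itself provisional and may not transfer to rats. Cover a wide range, such as 1:3, 1:30, 1:300 and 1:3,000, with replicates. Work in genomes: divide driver titre times volume by its dilution factor, then by amplifier titre times volume. For equal titres, 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted marker gives 1:30. Alter only the driver, as lowering all the viruses together suppresses switching disproportionately.

After three weeks, score green among red Purkinje cells and pick the mixture with separable trees near the site. If even driver-rich mixtures fail, check the stocks and consider another serotype.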